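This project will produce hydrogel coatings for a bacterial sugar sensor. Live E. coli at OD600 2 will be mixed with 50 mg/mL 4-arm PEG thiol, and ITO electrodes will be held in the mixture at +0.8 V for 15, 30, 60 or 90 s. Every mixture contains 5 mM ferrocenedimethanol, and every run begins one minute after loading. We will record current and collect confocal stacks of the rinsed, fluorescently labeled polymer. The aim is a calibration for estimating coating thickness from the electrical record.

The conventional analysis fits one curve of thickness against charge. Its weakness is that charge also counts mediator turnover that produces no crosslinks. Live cells probably return oxidized mediator to its reduced form, and below about 2 mM, charge can accumulate while the coating barely grows. Pooling dilute and concentrated mixtures would therefore give a misleading calibration.

Our design uses 5 mM throughout, well above that region, with a single cell density. Charge differs between runs because duration differs, and extra time does build gel at this concentration. We will therefore use the conventional analysis.

For each electrode, we will calculate Q = ∫I dt and measure thickness from the polymer channel. We will fit a single increasing curve, allowing it to bend because thickness grows roughly with the square root of time. Separate depositions will count as replicates, and prediction error will be assessed on electrodes left out of the fit. The calibration will be reported for this formulation, electrode area and range of durations.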